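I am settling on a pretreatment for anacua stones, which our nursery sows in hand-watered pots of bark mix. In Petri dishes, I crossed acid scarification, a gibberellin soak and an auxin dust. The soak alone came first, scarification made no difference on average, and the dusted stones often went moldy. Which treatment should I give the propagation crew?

Ordinarily one adopts the dish winner, but closed dishes hold chemicals and moisture against the stone, whereas pots drain, and the ranking can flip. Keep the acid and auxin for now. In your usual pots, sow about 70 stones each of untreated seed, each single treatment, acid plus gibberellin, and all three. Scarify first, neutralize and wash, soak next, and dust last, drying between treatments. Water normally, and choose by live seedlings per stone sown after at least two months. The evidence for reversal comes from one species, so let your pots decide.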